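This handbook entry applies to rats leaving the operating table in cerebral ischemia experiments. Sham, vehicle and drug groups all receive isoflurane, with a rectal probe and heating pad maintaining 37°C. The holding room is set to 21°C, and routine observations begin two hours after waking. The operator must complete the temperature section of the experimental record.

A hasty entry of "normothermic throughout" would miss a likely fall to about 34.5°C, roughly 45 minutes after waking.

1. Expect cooling even with vehicle, because impaired thermoregulation outlasts isoflurane.
2. Do not count on stroke fever, because even warmed hypertensive rats may reach only 37–38°C.
3. Log core temperature every five minutes through 24 hours, because later spot checks miss the trough, and the dip in stroke animals is inferred and needs confirming.
4. Keep cages half over a 37°C mat for about six hours, because cooling can itself reduce brain injury.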